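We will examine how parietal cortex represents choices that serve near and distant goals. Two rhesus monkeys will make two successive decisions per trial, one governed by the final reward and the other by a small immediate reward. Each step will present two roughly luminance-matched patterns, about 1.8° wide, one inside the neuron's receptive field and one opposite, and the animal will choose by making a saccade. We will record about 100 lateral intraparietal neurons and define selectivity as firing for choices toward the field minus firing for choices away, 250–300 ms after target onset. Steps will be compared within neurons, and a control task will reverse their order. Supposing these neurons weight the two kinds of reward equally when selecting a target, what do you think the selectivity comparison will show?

The 250–300 ms window may fall close to the saccade, and lateral intraparietal neurons carry movement-related as well as decision-related activity. Could different eye movements at the two steps create a difference in selectivity?

They would have to differ substantially and consistently with the type of reward. Here each neuron is tested with targets in and opposite the same receptive field at both steps, so the required saccades are essentially matched. Subtracting away from toward responses removes firing changes common to both directions, and reversing the order exposes anything tied to going first or second. Small remaining differences in speed or latency are unlikely to dominate the comparison.

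Given equal weighting, I expect positive selectivity of similar size for both decisions, with higher firing for choices into the field. Plotted against each other, the two values for the roughly 100 neurons should scatter around the line of equality, with a mean paired difference near zero. The same pattern should appear in both monkeys and when the steps are reversed.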